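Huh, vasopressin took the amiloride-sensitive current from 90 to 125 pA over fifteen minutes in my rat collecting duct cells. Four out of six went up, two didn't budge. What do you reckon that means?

It may well mean vasopressin is stimulating ENaC. A rise of about 40% over fifteen minutes is quite reasonable for rat collecting duct, where V2 receptors act through cAMP and PKA to increase channel number at the surface and open probability. But whole-cell ENaC currents can drift up as well as down. Slow spontaneous run-up occurs in mouse late connecting tubule and early collecting duct, and could look just like this. Your rat cells may differ, so you need time controls to tell.

Two nonresponders wouldn't worry me. If the effect is real and these are conventional whole-cell recordings, the likeliest explanation is that you dialysed out part of the signalling pathway. They might also have had few receptors, particularly in culture, or been near maximal activity already. Check your existing records: lower access resistance or a longer wait after break-in would suggest washout, while a large starting current would suggest a ceiling. If they had hardly any amiloride-sensitive current, they may have been intercalated cells. Check too that access resistance stayed steady in the four that rose, and whether their currents were already climbing before vasopressin.

Next I'd interleave vehicle and vasopressin recordings, aiming for eight to ten cells each across at least three preparations. Get a stable baseline for three to five minutes, add vasopressin at a fixed time, and apply and wash out 10 µM amiloride in regular cycles so that you can follow drift and a growing leak can't pass for a response. Divide each cell's amiloride-sensitive current at fifteen minutes by its last baseline value, then subtract the mean vehicle ratio at the same time. Around 1 nM vasopressin is plenty, provided it can reach the basolateral membrane. Include about 2 mM MgATP and 0.1 mM GTP in the pipette, and switch to amphotericin perforated patch if responses stay patchy.

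When a cell doesn't budge, follow with 10 µM forskolin plus 100 µM IBMX. A rise then puts the problem at the receptor or its coupling, while no rise points to washout or a ceiling. Block by tolvaptan would confirm V2 involvement if you need that.

Keep all six cells in the analysis and plot them as paired points. If 125 pA is the mean of only the responders, your overall effect is nearer 25%.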